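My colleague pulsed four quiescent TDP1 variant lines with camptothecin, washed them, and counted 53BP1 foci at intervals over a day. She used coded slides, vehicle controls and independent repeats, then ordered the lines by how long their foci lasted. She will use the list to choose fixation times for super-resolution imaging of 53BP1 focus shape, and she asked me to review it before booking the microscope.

Her approach is sound. Foci can mislead when they stand in for double-strand breaks across genotypes, because one mutant may lose the signal while its DNA remains broken. A repair ranking would therefore need neutral comets on each line.

Here, however, the list only determines when there will be foci to photograph, and her counts measure that directly. I told her to book the microscope and fix each line while its foci are well above vehicle levels. She should label the list "53BP1 foci clearance," and she needs no additional assay.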